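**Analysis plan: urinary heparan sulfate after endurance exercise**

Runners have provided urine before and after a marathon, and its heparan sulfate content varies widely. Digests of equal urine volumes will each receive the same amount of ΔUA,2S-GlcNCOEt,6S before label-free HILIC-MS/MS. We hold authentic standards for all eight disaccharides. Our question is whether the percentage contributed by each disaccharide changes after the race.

Uncorrected percentages could make dilute urine look enriched in ΔUA,2S-GlcNAc,6S, turning a hydration difference into an apparent sulfation change. The internal standard closely resembles this disaccharide and can add a constant background to its signal. That may raise the amount needed roughly tenfold, even while the labile trisulfated species remains measurable. Evidence for that size is limited, so we will establish our own limits.

Before any concentrated standard, we will run solvent blanks and replicate blanks containing only internal standard, reading all eight analytes. We will vary the spike to see whether background follows it, then use the lowest precise level in every vial.

We will define R as summed analyte fragment area divided by internal standard area, and calculate amounts as (R_sample − R_blank)/slope from a low-range calibration. Detection and quantification limits will be 3.3s/slope and 10s/slope, where s is the standard deviation of R in spiked blanks. Replicate low standards will confirm them.

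Signals indistinguishable from those blanks will count as not detected. Before comparing time points, we will dilute one concentrated digest at constant spike and verify that its composition holds steady.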